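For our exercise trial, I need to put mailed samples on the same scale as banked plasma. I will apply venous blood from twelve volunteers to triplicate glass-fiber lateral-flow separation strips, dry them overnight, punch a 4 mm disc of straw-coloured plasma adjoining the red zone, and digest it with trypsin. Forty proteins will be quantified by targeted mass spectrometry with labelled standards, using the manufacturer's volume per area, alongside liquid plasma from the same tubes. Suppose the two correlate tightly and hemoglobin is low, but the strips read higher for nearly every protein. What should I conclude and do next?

A rise shared by nearly all forty proteins points to something they have in common, and my first suspect is the volume I divide by. A 4 mm disc covers about 12.6 mm², which at a thickness of roughly 0.3 mm holds around 3 µL. An extra 0.6 µL would raise every result by 20% and leave the correlation intact. Labelled standards cannot catch this, because they measure the amount in the digest without knowing how much plasma supplied it.

Cell leakage fits poorly. Hemoglobin is low, and platelets or leukocytes would raise particular proteins while barely touching albumin at 40 g/L. Drying a stationary sample leaves the protein in the disc unchanged, although evaporation during wicking could draw extra plasma into it. Better digestion on glass fiber is possible, but I would expect that to vary by peptide.

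Position worries me more. The plasma zone is probably only a centimetre or two long, so my punch takes a sizeable but selective share, right where packed cells alter the flow. Protein per area may vary along it, and triplicates punched at the same place would repeat that bias faithfully. I cannot yet distinguish a wrong nominal volume from local enrichment. The difference matters because exercise can shift plasma volume by around 10%, and the accompanying hematocrit change moves the boundary. A fixed correction could then distort the trial's effect.

I will provisionally read the excess as an error in plasma volume per punch, with no implication of better recovery. Before converting any results, I will cut fresh strips into consecutive measured segments, using donors spanning our hematocrit range and known blood volumes, and compare protein per area and summed recovery with matched liquid plasma. If the ratio is stable around my punch site and across donors, I will adopt that empirical volume. If it slopes, I will calibrate extraction of the whole plasma zone instead.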